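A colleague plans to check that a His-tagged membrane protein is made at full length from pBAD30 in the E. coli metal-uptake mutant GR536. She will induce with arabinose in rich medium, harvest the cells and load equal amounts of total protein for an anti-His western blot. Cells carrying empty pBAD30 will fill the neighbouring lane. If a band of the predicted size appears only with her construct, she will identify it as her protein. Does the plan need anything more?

The plan is sound. Empty pBAD30 does promote lysis in this prophage-carrying host, and an unrelated insert can reduce that lysis, so an irrelevant gene can seem to rescue growth. A complementation assay would therefore need the plasmid-free host and an unrelated-insert control.

Your colleague, however, is not comparing growth. Her negative lane shows what the antibody recognises in cells without the tagged protein, and reduced lysis cannot create a tagged band. She should keep the empty-vector lane and run the blot as planned.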